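# Unequal starting silencing confounds heterochromatin memory assays

## Lowering Epe1 indirectly can change the baseline

In fission yeast, two indirect ways of lowering the anti-silencing protein Epe1 weaken silencing of a synthetic memory reporter before the memory test begins. One is deleting git3, which encodes the glucose receptor for cAMP signaling. The other is low glucose (0.1% glucose, 3% glycerol). Either looks like a stand-in for epe1Δ, because both increase silencing just outside the native mating-type heterochromatin boundary.

In the assay, a tethered histone methyltransferase domain, TetR-Clr4-SET, silences a tetO-gfp+ reporter. Tetracycline releases this initiator, and persistent silencing indicates memory. Wild-type cells regain GFP over 24 hours, while most epe1Δ cells stay off. With git3Δ or low glucose, silencing is already weaker before tetracycline, so later GFP-off fractions cannot be read simply as memory.

The cause is unknown. Other targets of cAMP signaling may be responsible, although an artifact of the synthetic system isn't ruled out.

## Why the decay curves mislead

Cells that start poorly silenced can end up GFP-positive even if inheritance is intact. Dividing by the starting off fraction rescales the curve, but does not make the starting chromatin equivalent.

Errors can also run the other way. Silencing decays more slowly in low glucose, which resembles epe1Δ, but the cells also appear to grow more slowly. Replication dilutes histone marks, so fewer divisions can pass for better memory.

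## Compare cultures before release

Before adding tetracycline, run your mutant or treated culture beside the wild-type reporter in normal glucose, using the same flow cytometer settings and size gate. A reproducible shift of the distribution toward higher GFP means you cannot treat the starting states as equal.

In that case, report the initial silencing defect as its own result and leave inheritance unresolved in this assay. For git3Δ, a workable alternative uses RNAi-deficient ago1Δ cells, in which pericentric silencing depends on inheritance. There, epe1Δ restores silencing of an otr::ura4+ reporter, and git3Δ partially restores it. Whether this alternative works for low glucose isn't established.

## Where the problem applies

The defect is known at this one reporter, and whether other cAMP mutants or nutrient limitations cause it isn't established, so check their baselines too.

Use the standard release assay for wild type and epe1Δ in normal medium. With git3Δ or low glucose, expect a weakened baseline, and do not take the release curve as evidence that memory is either stronger or weaker.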